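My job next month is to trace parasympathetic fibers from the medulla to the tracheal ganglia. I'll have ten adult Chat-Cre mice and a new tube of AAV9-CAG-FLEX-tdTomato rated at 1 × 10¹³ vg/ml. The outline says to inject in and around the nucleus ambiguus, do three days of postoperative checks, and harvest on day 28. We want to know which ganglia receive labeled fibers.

The gap between day 3 and day 28 needs attention. People who inject AAV into the ventrolateral medulla have found that it can turn suddenly toxic two to three weeks on, for reasons unknown. My checks would end long before that, so I'll record weight, breathing and activity every day until harvest.

Long axons make full-strength virus tempting, but I'll start with a tenfold dilution, nominally 1 × 10¹² vg/ml, after looking up the lot's actual titer. Three 50 nl deposits give 10¹² × 150 × 10⁻⁶ = 1.5 × 10⁸ vg. At that strength this vector still labels axons in immunostained cardiac ganglia, which makes it a reasonable first try for the trachea.

Dilution hasn't been shown to be safer, so a few mice will go through all 28 days first. I'll stain their medulla and trachea for tdTomato and PGP9.5. Late decline or neuron loss means a lower dose or another lot or promoter. Healthy mice without label mean checking targeting and staining before adding virus. If they're healthy and labeled, I'll inject the rest.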